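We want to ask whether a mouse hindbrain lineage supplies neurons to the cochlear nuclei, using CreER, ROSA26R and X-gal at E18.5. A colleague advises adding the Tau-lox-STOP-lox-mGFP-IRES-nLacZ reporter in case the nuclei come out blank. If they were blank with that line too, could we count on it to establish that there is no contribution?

No, although the cross is worth making. Tau appears to reveal some neurons that ROSA26R misses, but the evidence is limited, qualitative and from Fgf8 and Fgf17 lineages in E18.5 forebrain. Both reporters need recombination, so a mistimed pulse can leave real descendants unlabeled in both.

Put your first effort into Cre, as suitable drivers let ROSA26R mark most adult forebrain neurons. Compare tamoxifen on consecutive days to catch the progenitors before they generate cochlear nucleus neurons.

Experience with ROSA26R is mixed among labs, so examine your own hindbrains. Costain several, plus a Cre-negative control, for β-gal and a neuronal marker. Specific double labeling in the nuclei means X-gal overlooked neurons, while a weak known target calls for adjusting induction.

Then run Tau as a separate cross with identical dosing, age and section levels, relying on ROSA26R for progenitors. If labeled neurons recur across animals and litters, report a contribution. If both lines stay blank, report that none was detected with that driver, schedule and pair of reporters.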